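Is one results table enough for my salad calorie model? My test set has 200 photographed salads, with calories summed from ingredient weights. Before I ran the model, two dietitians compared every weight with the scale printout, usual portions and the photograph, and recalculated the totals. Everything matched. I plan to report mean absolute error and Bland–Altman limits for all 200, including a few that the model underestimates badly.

Yes, one table is enough. A second is needed when faulty ingredient weights have distorted the references, because readers then need scores from before and after correction. Your dietitians checked every weight and total and found nothing to correct, so both tables would be identical. With d as predicted minus reference calories, report mean(|d|) and the limits mean(d) ± 1.96 × SD(d), just as you planned. Leave the underestimated salads in. Their weights have been confirmed, so those misses are part of how your model performs.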